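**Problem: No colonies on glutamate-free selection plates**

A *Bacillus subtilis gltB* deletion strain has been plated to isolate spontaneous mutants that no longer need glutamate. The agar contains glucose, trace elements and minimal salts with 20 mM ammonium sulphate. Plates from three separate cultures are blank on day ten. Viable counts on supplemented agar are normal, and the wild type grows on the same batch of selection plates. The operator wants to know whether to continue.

**Likely cause:** There is too little ammonium for a replacement route. Aspartase can assimilate ammonium by working in reverse, but it needs much more than the native pathway does. Wild-type growth therefore says little about whether a new suppressor could form a colony.

**Remedy:** Remake the agar with 134 mM ammonium sulphate and 74 mM urea. Do this before trying larger inocula or serial passage, which leave the shortage uncorrected. Include the original agar and each change alone for comparison. Apply roughly 10⁷ washed cells to each plate and incubate at 37°C for eight days or longer. Collect colonies from about day three through to the end, and maintain them on rich medium with glucose in case they lack fumarase.

**Confirmation:** Sequence the isolates, looking for loss of the repressor gene *ansR* and for amplified regions. Reconstruct the changes, then check that deleting aspartase abolishes the yield of suppressors.

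**If plates remain blank:** Confirm that the wild type tolerates the new agar, and record the outcome as applying only to those concentrations.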